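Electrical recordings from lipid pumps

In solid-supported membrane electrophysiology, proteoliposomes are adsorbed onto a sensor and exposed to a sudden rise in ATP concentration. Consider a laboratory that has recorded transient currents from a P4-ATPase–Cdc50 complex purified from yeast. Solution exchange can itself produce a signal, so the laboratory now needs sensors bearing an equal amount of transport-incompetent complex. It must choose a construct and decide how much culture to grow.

A reference construct must be obtainable in quantity as well as inactive. The familiar substitution of asparagine for the phosphorylated aspartate can fail the first requirement. In Drs2p, this change, D560N, greatly reduces expression of both the pump and Cdc50p. Sensors prepared from such material may be quiet simply because they carry little protein.

The preferred construct has glutamine in place of the actuator domain's catalytic glutamate. The Drs2p version, E342Q, cannot complete dephosphorylation but purifies with its partner in normal amounts. Because it should still accept phosphate, early steps of the cycle may persist. The aspartate mutant therefore remains necessary when the question requires no phosphoenzyme at all.

To plan production, purify each candidate and the wild type from equal pilot cultures, and quantify both subunits against serial dilutions of wild-type eluate. Define r as mutant yield per litre divided by wild-type yield per litre. The required culture volume is the usual volume divided by r. This ratio must be measured, since the evidence comes from one yeast complex and other pumps may tolerate the substitution.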